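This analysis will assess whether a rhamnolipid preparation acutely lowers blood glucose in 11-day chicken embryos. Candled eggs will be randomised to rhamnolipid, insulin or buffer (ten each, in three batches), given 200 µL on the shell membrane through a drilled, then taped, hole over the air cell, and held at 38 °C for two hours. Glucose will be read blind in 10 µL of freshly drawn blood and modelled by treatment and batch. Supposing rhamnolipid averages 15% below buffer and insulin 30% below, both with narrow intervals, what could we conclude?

The first thing I'd consider is the procedure itself. Cooling, drilling and resealing can stress an embryo and shift its glucose. However, the buffer eggs receive the same handling, volume and two-hour wait, so that shift is already in your comparator. To create a 15% difference, handling would have to differ systematically between groups, which is unlikely with randomisation and batch in the model. Drilling over the air cell also leaves the underlying vessels largely undisturbed.

The other consideration is that rhamnolipid is a surfactant, so it could damage membranes or interfere with the reading. To explain the result by dilution alone, it would have to expand a blood volume of very roughly 0.5 to 1 mL by about 90 to 180 µL more than buffer does. That would be much of the applied dose staying in the circulation, which is implausible. Direct assay interference is also unlikely, because the material must cross the shell membrane and chorioallantoic membrane and is then diluted and bound by plasma proteins. Membrane injury is possible at high concentrations, so note any bleeding, haemolysis or loss of viability at sampling. That would bear on why glucose fell, and nothing you describe suggests it has occurred.

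Meanwhile, the 30% fall with insulin shows that a substance delivered this way can act within two hours and that your measurement detects the response.

You could therefore conclude that this rhamnolipid preparation, at the dose tested, acutely lowers blood glucose in 11-day chicken embryos by about 15% relative to buffer at two hours. That is about half the reduction produced by your insulin dose, though it is not a measure of relative potency. Whether the mechanism is insulin-like, and whether the effect carries over to mammals, would be separate questions.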